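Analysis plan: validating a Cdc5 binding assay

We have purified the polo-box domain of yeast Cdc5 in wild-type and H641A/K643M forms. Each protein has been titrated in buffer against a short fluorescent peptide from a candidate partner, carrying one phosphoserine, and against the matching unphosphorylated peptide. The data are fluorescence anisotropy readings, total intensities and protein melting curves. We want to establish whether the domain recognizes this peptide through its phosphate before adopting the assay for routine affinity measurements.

Anisotropy rises when a small, rapidly tumbling peptide binds a larger protein, so each reading reflects the fraction of peptide bound. H641 and K643 form the pincer that contacts the phosphate, and replacing them cripples this kind of binding.

That mutant becomes misleading when it is assumed to abolish docking inside cells. It keeps half or more of Cdc5's ChIP signal at cohesin sites, and removing that signal takes a cleft allele such as W517F/V518A/L530A. Our measurement involves a purified domain and a singly phosphorylated peptide, and our question ends there. The pincer mutant is therefore an appropriate control, and we will use the standard analysis.

1. Compare the melting curves to confirm that both proteins are folded at the assay temperature.

2. Check that readings have reached equilibrium and that total fluorescence stays steady across each titration. Correct for any change in brightness on binding.

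3. Fit each curve to r = r_free + (r_bound − r_free) × P/(Kd + P), where r is anisotropy and P is protein concentration. If the peptide concentration is not well below Kd, use the quadratic binding equation instead.

4. Report Kd with its uncertainty across independent titrations. Where binding is too weak to approach saturation, report a lower bound.

5. Divide the Kd for the unphosphorylated peptide by that for the phosphopeptide, using wild-type protein. Then divide the mutant Kd by the wild-type Kd, using the phosphopeptide.

If both ratios are well above one and the mutant is folded, we will conclude that the domain recognizes this peptide through its phosphate. We will then adopt the assay with H641A/K643M as its negative control. No further allele is needed for that conclusion.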